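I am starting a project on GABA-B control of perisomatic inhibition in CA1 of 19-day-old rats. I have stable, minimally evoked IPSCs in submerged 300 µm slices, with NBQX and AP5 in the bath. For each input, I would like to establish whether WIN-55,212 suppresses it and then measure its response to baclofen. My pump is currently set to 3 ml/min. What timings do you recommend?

Raise the flow to 10-12 ml/min, hold the bath near 32 °C, and limit WIN to 2 minutes at 1 µM. Waiting for a plateau would leave lingering suppression under your baclofen measurement, while a CB1 antagonist would keep the receptors occupied. A short exposure is enough to label the input and can wear off unaided.

Collect 5 minutes of baseline at 0.1 Hz before the pulse. Sensitive inputs typically dip to around 60% of control, though this varies considerably, so compare the averaged dip, counting failures, with baseline stretches of equal length.

Next, run ordinary WIN-free solution for about 5 minutes. The amplitude must settle within its original range before you continue. If it does not, extend the wash or abandon the cell. Then give 10 µM baclofen for 5 minutes, read minutes 3-5, and switch to 5 µM CGP55845 to check reversal.

This washout has only limited support, so watch it closely in your first cells. If your rig cannot achieve recovery, give baclofen before WIN.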